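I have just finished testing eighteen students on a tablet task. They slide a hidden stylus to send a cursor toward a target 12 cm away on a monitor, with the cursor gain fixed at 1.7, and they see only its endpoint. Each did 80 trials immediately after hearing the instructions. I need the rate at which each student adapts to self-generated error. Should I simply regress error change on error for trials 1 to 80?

No, because students first have to learn that gain, and their initial run of large errors would bias the rate downward.

Let each student's data set the cutoff. Fit a bisquare robust mean to errors on trials 71–80, then 70–80, continuing to 1–80. Pick the range with the narrowest 95% confidence interval for that mean, and verify that its errors are steady around zero. Robustly fit e[t+1] − e[t] = b0 + b1·e[t] there alone. Report −b1, its interval and the range, treating the rate as an index, since independent noise gives about one.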